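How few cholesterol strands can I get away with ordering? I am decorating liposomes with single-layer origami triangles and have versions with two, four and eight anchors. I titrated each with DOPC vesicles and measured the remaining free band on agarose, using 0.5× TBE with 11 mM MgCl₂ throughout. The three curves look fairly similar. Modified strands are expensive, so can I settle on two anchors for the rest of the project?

Hold the order until you have remeasured. Magnesium can stick DNA directly to lipid headgroups, which could make weak and strong designs look alike.

Wash each version, plus a triangle without cholesterol, five times on a 100 kDa filter with 400 µL of 50 mM HEPES, 500 mM NaCl, pH 7.6. Make fresh vesicles in this buffer and titrate from 0 to 500 µM lipid. Crucially, leave magnesium out of both gel and tank too. Merely salting the samples can fail because the wells lose sodium and take up magnesium. Use 1.5% agarose in plain 0.5× TAE for 90 minutes at 65 V, cooled by ice water.

For each lane, divide the free-band intensity by its no-lipid value and subtract the result from one. Choose the fewest anchors that give the bound fraction you need.

Labs report mixed success, and pure DOPC needs verifying, so image the washed triangles for damage and confirm that the cholesterol-free version does not shift at 500 µM. If your eventual application contains magnesium, test your chosen design there separately.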